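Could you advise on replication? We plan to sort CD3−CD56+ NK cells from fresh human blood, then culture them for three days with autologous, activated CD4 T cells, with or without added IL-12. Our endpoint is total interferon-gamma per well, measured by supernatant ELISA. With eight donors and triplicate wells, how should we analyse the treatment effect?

Whenever marker-defined cells spend days together, I ask whether the markers could swap owners and corrupt the tally. Your NK cells may well collect CD3 from the T cells and turn dimly CD4-positive. A strict gate at harvest would undercount them, which is why such counts need a pre-culture label or positive NK markers.

That error requires classifying cells after contact, however. Your only gate comes before mixing, and the ELISA measures the well's output whatever its cells display.

Go ahead as planned. Average each triplicate, pair treated and untreated values within donors, and analyse eight pairs, on a log scale if effects are proportional. Report the result as total co-culture secretion.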